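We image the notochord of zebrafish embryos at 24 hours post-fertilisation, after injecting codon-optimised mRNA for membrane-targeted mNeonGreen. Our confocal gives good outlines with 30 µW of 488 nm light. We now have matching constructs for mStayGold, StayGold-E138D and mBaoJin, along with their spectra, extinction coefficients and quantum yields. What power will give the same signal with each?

Below saturation, background-subtracted green signal is G = kPεQfD. Here k describes the instrument, P is power, ε is absorption at 488 nm, Q is quantum yield, D is delivered mRNA, and f is fluorescent protein present per unit mRNA.

Purified-protein data supply ε and Q but omit f, which reflects folding, maturation and persistence. They can overpredict embryo signal roughly 1.5- to 3-fold, for reasons not established, so even a cautious discount can leave you with half the necessary power.

To capture f, co-inject equally tagged mScarlet3 mRNA, about 40 pg of each. Background-subtracted red signal R also scales with D, so G/R cancels the dose. Averaging over about 20 embryos per construct at identical settings gives:

B = mean(G/R) for the candidate ÷ mean(G/R) for mNeonGreen.

Equal signal then requires P = 30 µW ÷ B.

Expect B near 1 for mStayGold (30 µW), near 0.5 for E138D (60 µW), and below 1 for mBaoJin (calibrate the increase). What these proteins offer is slower bleaching. These estimates rest on one confocal system, so confirm your raw signal.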